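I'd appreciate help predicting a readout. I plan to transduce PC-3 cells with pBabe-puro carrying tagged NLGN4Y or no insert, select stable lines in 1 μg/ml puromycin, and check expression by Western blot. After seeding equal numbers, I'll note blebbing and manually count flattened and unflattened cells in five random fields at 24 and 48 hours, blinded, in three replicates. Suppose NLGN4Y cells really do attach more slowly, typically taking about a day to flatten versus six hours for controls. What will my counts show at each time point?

Your counts are snapshots of two spreading curves, so what matters is where each time point falls. At 24 hours, controls have had four times their typical flattening time, while the NLGN4Y cells are around the middle of their transition. At 48 hours, even the slow cells have had twice their typical time.

The handling step most able to distort this is a rinse or medium change before counting. It would preferentially remove round, loosely attached cells, making the NLGN4Y line look sparser but better spread. That could erase much of the difference, but your plan doesn't require it, so count the dishes undisturbed.

I also considered rounding caused by the reagents. Trypsin clips surface proteins, and puromycin makes sensitive cells round up and bleb. However, both lines are harvested alike and are already resistant, so neither should create a large difference. Mitosis and the naturally rounded fraction of PC-3 cultures will just keep both lines below 100% flattened.

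At 24 hours, expect a clear gap: as rough estimates, 80–95% of controls will be flattened against 40–60% of NLGN4Y cells, with any blebbing concentrated among the round ones. The NLGN4Y figure is the less certain, since a few hours' shift in timing could move it considerably. At 48 hours, controls should look much the same and NLGN4Y cells should have largely caught up, at roughly 75–90%, leaving a small or undetectable gap. That convergence is what a delay predicts. Report the fraction flattened, since controls may begin dividing sooner and have more cells per field. An extra count at 8–12 hours would probably capture the largest separation, but your 24-hour count should show the effect.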